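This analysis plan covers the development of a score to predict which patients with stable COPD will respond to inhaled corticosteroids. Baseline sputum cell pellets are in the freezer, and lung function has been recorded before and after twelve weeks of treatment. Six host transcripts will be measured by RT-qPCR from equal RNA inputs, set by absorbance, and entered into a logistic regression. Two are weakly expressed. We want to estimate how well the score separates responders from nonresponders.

The model depends on reliable inputs, so extraction will be settled first. Ordinary lysis probably leaves sputum bacteria intact, allowing their DNA to escape removal. That DNA inflates absorbance, so affected samples would receive too little RNA, and weak transcripts could drop out for reasons unrelated to treatment response. Repeated DNase digestion would degrade the RNA.

We will therefore rupture the bacteria before removing DNA. Aliquots of about one million cells will be vortexed for 5 minutes in 350–600 µL of Buffer RLT Plus with mixed 0.5 and 1.0 mm ceramic beads. After 1 minute at 12,000 × g, the supernatant will pass through the gDNA eliminator column, followed by RNeasy purification without DNase.

Because support for this procedure is limited, we will first compare split samples with and without beads. RNA that has not been reverse transcribed will undergo universal bacterial PCR, using polymerase already checked without template. Cohort extraction and model fitting will proceed once bead-treated preparations show no band.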